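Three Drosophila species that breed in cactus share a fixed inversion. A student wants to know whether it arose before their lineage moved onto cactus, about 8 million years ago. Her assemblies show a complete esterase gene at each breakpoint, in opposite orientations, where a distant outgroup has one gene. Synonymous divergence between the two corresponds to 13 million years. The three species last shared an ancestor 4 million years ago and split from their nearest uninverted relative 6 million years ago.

**What do two complete esterase genes suggest?** They may be older tandem duplicates that the inversion separated, flipping one. Such breaks mimic staggered breaks and are too common to dismiss.

**Does the outgroup exclude this?** No. Duplication could have followed its split and still preceded the inversion, so 13 million years is only an approximate maximum.

**Did the inversion precede the host shift?** Probably not. Date it between the carriers' common ancestor and their split from the nearest noncarrier. That gives 4–6 million years, after the shift, barring prolonged ancestral polymorphism.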